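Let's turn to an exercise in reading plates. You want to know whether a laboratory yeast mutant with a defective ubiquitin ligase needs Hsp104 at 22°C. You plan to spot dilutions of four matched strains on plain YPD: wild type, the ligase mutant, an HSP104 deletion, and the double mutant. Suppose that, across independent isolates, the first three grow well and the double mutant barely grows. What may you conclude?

You may conclude that the ligase mutant needs Hsp104 for good growth under these conditions.

Some of you will have hesitated at the temperature, so recall when it misleads us. People often inhibit Hsp104 with 3 mM guanidine hydrochloride. On rich agar at about 22°C, that dose inhibits colony growth even in wild-type laboratory yeast, though it does very little at 30°C. A weak row on such a plate is poor evidence about the chaperone.

Now look at our medium. It is plain YPD, and we removed Hsp104 by deleting its gene. With no guanidine present, there is no drug toxicity to confuse with the phenotype.

So read the four rows as you would for any genetic interaction. The wild type shows that the conditions support growth. Each single mutant shows that its own defect is tolerated. The double mutant grows far worse than those two would lead you to predict. Keep the experiment at 22°C and report a synthetic growth defect between the ligase mutation and loss of HSP104.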